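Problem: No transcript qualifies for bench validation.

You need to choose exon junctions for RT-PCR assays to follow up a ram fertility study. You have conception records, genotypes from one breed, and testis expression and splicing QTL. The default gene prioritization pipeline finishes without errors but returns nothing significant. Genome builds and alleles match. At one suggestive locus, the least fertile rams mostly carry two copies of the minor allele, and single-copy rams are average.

Likely cause: The pipeline received additive GWAS statistics for a recessive locus. At an allele frequency of 0.2, this can discard about two thirds of the chi-square signal.

Remedy: Replace the GWAS input before ordering primers. Refit the mixed model with genotypes coded 1/0/0 and then 0/0/1, testing variants whose minor allele and tested homozygote frequencies exceed 0.5%. Save the more significant result per variant, and reverse effects from 1/0/0. If the peak grows, send the complete recessive results to S-PrediXcan and coloc.abf. Leave the dosage weights alone, since one copy can change splicing even when fertility suffers only with two.

Design assays for Bonferroni-significant intron clusters with PP.H4 above 0.8 at peaks reaching P < 5×10⁻⁸. First confirm that conditioning on the best colocalized variant removes the peak, and plot junction usage and fertility by genotype.

Cautions: The resulting P values are approximate, so inspect regions away from peaks for inflation. If testis yields nothing, try another relevant tissue before excluding a gene. Expect no improvement if homozygous rams are scarce.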